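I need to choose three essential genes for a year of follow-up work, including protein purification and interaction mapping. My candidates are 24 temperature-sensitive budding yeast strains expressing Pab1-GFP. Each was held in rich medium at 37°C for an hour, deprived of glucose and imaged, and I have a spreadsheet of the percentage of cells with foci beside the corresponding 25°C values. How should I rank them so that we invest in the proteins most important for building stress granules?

Remeasure with a much briefer shift before committing that year. The hour at 37°C can block much of the granule response regardless of genotype. Ranking by the drop from 25°C may therefore reward irrelevant genes, while normalising to a similarly inhibited wild type may bury the ones you want.

First, find a tolerable exposure. Take wild type through the complete assay after 0, 10, 20, 30 and 60 minutes at 37°C, and reject any duration that clearly lowers its response. About 10 minutes is the starting point, although it comes from a single laboratory and may not suit your conditions.

Next, divide mid-log 25°C cultures of every candidate and wild type. Leave one portion cool, and resuspend the other in glucose medium already at 37°C for the chosen time. Wash both into temperature-matched media with and without glucose, and image after 10 minutes. Count coded images, covering 100 or more cells per sample in three biological replicates.

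Inspect wild type before going further. If its granules are scarce, make the shift shorter or cooler. Extending starvation risks scoring granules as they disappear and overlooking slow assemblers.

Then let I be the percentage of cells with foci when starved minus that when fed, and calculate:

Score = (mutant I at 25°C − mutant I at 37°C) − (wild-type I at 25°C − wild-type I at 37°C).

This is the genotype-by-temperature interaction. Shortlist genes with large, reproducible positive scores.

Finally, remember that the score also reflects how quickly each allele fails. Give low scorers another chance with an hour at a semi-permissive 33°C, or with promoter shutoff using roughly 2.5 hours of doxycycline. Granules can still form after either treatment. Do not dismiss a gene unless you know its protein or activity was lost, and choose your three from the defects that appear while wild type still responds well.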